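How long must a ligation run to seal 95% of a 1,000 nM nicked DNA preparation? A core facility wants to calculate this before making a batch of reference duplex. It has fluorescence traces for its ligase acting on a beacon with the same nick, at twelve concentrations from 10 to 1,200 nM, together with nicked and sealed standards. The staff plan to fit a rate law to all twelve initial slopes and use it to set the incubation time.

Integrating −dS/dt = kcat[E]S/(Km + S) from S₀ to 0.05S₀ gives

t = (0.95S₀ + Km ln 20)/(kcat[E]).

The predicted time thus depends chiefly on kcat. That comes from fluorescence slopes, which reflect both sealing and the beacon's response to it. When the response is prompt, rate equals slope divided by the sealed-minus-nicked calibration slope. At high beacon concentrations the response can lag, and this calculation understates the rate. Fitting all twelve points should then lower kcat and overestimate t, while adding Ki would build a fictitious slowdown into the prediction.

Take the constants from about 10–225 nM instead, adding points there if necessary, even though the preparation is more concentrated. Set the exact cutoff below any lagging or slowing traces, since the rough ceiling of 300 nM is weakly supported. Check any downturn on a urea gel with end-labelled, quencher-free DNA, comparing fraction ligated × concentration. Include inhibition only if that also declines.

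Then calculate t. Because kcat is extrapolated, and the integral assumes stable enzyme and no product inhibition, verify completion by gel.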